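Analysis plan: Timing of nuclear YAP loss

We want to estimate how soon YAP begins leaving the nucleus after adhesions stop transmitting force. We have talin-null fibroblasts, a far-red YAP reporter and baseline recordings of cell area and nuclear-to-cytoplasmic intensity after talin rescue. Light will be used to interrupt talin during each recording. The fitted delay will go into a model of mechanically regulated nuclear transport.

The delay is meaningful only if disconnection is prompt and its time is known. We will therefore use AsLOV2-Zdk2, which carries typical talin forces for minutes until illuminated. PhoCl and PhoCl2c may not let go quickly despite tension and intense light, and we would mistake that lag for slow signaling.

Cells will coexpress talin residues 1–447–mCherry–AsLOV2 and Zdk2–YPet–remaining talin, after confirmation that neither rescues alone. We will use slow-rebinding V416L so that reconnection between pulses does not keep restoring force.

Stimulation will consist of repeated 458 nm pulses, initially about 3 mW/cm² with four scan iterations, continued throughout the response. Talin will be imaged at 514 and 561 nm, and 488 nm will remain off.

For each cell, delay will equal the onset of YAP decline minus the onset of inward rod movement away from the head. Cells without separation will be reported as failed perturbations. Identically lit cells with insensitive AsLOV2 (C450A/L514K/G528A/L531E/N538E) must show stable YAP. Because disconnection also collapses cells, we will report area alongside YAP and will not attribute the delay to force loss alone.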